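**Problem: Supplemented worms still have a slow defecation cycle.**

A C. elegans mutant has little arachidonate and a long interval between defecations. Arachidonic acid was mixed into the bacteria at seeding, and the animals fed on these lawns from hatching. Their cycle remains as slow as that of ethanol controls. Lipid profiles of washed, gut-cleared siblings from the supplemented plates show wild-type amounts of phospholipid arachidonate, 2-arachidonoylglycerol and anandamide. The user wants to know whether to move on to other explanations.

**Likely cause:** Replacing arachidonate is not enough to correct this phenotype.

**Reasoning:** A failed rescue is suspect when a free fatty acid was added to the food at seeding and nobody knows whether it entered the worms. In that situation, the next step is to supply the methyl ester, which can work where the acid fails. Here the washed animals have normal arachidonate in their phospholipids and have converted it to downstream products. The supplement was absorbed and used, so there is no delivery failure for an ester to fix.

**Action:**

1. Accept the negative result, and keep the present reagent.
2. Report the difference in cycle length between supplemented and vehicle animals, with a confidence interval based on independent plates.
3. Present the lipid measurements beside it, since they make the negative interpretable.
4. State that restoring whole-animal arachidonate did not restore the rhythm under these conditions.
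5. Turn to other candidates, such as another lipid altered in the mutant or a background mutation that outcrossing would remove.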